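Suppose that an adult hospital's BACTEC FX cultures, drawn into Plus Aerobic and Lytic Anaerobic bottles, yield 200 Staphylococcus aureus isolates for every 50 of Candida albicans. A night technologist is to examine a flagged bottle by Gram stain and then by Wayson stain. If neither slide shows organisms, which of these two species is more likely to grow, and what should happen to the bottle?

An isolate lands in this group only by escaping both stains, so for each species:

Expected unseen isolates = total isolates × fraction missed by both.

That fraction is at least 0.10 for C. albicans and about 0.01 or less for S. aureus. Thus 50 × 0.10 = 5 outweighs 200 × 0.01 = 2, reversing the prevalence ranking. In this system, yeasts, nearly all C. albicans, form about half of unseen isolates. Substitute local fractions by tallying each species at each staining step. Tonight, subculture, reincubate and keep candidemia in consideration.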